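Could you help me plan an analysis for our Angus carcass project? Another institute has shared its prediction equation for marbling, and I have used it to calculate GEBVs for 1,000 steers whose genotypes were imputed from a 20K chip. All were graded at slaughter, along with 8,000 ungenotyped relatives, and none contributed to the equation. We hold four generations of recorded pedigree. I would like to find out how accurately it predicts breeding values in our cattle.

Estimate the GEBV's residual variance, and its residual covariance with marbling, when you fit the two together by pedigree REML. Their genetic correlation is your accuracy. Zeroing those terms seems natural for a marker score, but imputation and parentage errors can leave it only about half heritable. Misassigned noise should lower the correlation, whereas an ignored positive residual covariance should raise it. Start that residual at 5% or more of GEBV variance, and report GEBV heritability and standard errors. These biases are predicted from theory, so also run the constrained model to check.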